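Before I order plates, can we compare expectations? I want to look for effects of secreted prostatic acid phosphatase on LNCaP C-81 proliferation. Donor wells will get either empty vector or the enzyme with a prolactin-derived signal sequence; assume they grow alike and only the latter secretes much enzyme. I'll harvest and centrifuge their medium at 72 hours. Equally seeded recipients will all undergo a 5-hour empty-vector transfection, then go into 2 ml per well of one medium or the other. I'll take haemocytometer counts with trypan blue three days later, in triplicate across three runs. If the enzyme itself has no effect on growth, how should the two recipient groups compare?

My first thought is that this medium will already have fed cells for 72 hours, so it will have less glucose and glutamine, more lactate and whatever else the donors released. Recipients then spend another three days in it, and could well grow more slowly than in fresh medium.

But would that separate your groups? One medium would have to be more spent than the other. Your donors grow alike, both are transfected, and both condition the medium for the same time. Making one extra secreted protein uses a tiny share of the available nutrients. So the depletion is shared, and shifts both baselines together. The recipients also have the same seeding, transfection and volume, and centrifuging removes stray donor cells.

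That leaves ordinary plating and counting scatter, perhaps roughly 10–20% between wells, with no consistent direction across your three runs. If the enzyme has no effect on growth, I'd expect the two groups to have the same viable counts and trypan blue viability within that scatter, giving a ratio close to one.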